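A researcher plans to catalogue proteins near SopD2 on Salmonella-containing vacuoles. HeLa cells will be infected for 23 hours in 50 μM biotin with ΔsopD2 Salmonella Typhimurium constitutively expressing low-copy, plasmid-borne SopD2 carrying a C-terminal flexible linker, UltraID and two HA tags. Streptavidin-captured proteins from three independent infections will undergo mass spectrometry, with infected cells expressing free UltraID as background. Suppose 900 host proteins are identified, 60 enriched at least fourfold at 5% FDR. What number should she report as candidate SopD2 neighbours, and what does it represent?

My first question is whether tagged SopD2 gets to the right place. It must pass through the SPI-2 secretion system and then associate with host membranes. Its delivery and targeting information lies mainly at the N-terminus, while UltraID is small and attached by a flexible linker at the other end. Mistargeting severe enough to invalidate the list therefore seems unlikely, and failed delivery would hardly enrich 60 host proteins. HA staining alongside LAMP1, with rescue of the mutant's filament defect, would confirm that the fusion behaves normally.

I also wonder about comparing a membrane-bound ligase with a free one. Some proteins will be enriched simply because they share SopD2's membrane. That would matter for a claim of binding, but those proteins are still neighbours. Meanwhile, the infected control accounts reasonably for endogenous biotinylation, bead binding and general labelling, which probably explain much of the 900.

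I would report 60 candidate SopD2 neighbours, out of 900 host proteins identified. They are proteins enriched at least fourfold over free UltraID at 5% FDR, consistent with proximity to the fusion at some point between its delivery and harvest at 23 hours. They may lie on vacuoles, associated tubules or other endosomal membranes that SopD2 visits, and need not bind it directly.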